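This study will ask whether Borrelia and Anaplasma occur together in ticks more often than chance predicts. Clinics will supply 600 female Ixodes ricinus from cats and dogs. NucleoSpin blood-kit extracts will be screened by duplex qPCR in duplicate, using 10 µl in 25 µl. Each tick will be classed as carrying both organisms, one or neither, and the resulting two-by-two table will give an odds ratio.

**Validating the table.** Screening calls will not be tabulated directly, because these extracts can suppress detection entirely, whatever the feeding stage. Loss of one target makes a co-infected tick look singly infected, while loss of both makes it look uninfected. Either can distort the odds ratio.

Since laboratories differ in what they find, we will measure this locally. About 20 extracts negative for both targets, drawn across hosts and engorgement levels, will be run at 10 µl and 2 µl in master mix spiked with both targets at a low, reliably amplified level. Failures and Cq delays relative to a spike-only control will be recorded per target.

**Decision rules.** Without inhibition, screening calls will be used and spot checks continued. If inhibition survives at 2 µl, we will try further dilution or re-purification and repeat the spike. If 2 µl clears it, all double negatives and all single positives will be retested unspiked at that volume. A target detected at either volume will count as present, and the odds ratio will be calculated from the updated table.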